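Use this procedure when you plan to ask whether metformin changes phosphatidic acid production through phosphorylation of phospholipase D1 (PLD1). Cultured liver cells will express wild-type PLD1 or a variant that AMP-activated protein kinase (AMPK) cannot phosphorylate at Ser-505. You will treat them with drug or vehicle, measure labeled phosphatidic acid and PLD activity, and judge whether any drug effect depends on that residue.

1. Use S505Q. It blocks AMPK phosphorylation and activation by glucose deprivation but preserves basal activity. The usual alanine replacement may destroy basal activity here, a possibility that has not been firmly documented. An inactive lipase would ignore metformin whatever the drug's mechanism.
2. Sequence the whole construct, because a stray mutation could also disable the enzyme.
3. Assay untreated wild type, mutant and empty vector together, with an expression blot. Subtract the vector activity and compare at matched expression. This is the essential check, since only a working enzyme can reveal lost regulation. Add S505A if you want to test its activity yourself.
4. Treat with metformin and blot for AMPK activation and Ser-505 phosphorylation, to verify that the drug reaches this site in wild type and that the mutation blocks it.
5. Measure PLD activity alongside phosphatidic acid, because other enzymes also make this lipid.
6. Attribute the drug effect to Ser-505 phosphorylation only if wild type responds and the mutant loses that response while retaining normal basal activity.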